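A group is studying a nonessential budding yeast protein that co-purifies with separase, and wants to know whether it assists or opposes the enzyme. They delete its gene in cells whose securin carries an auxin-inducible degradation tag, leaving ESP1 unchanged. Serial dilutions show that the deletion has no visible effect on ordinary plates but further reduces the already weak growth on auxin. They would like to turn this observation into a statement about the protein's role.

Begin by measuring how extra wild-type separase changes growth on auxin. The reason follows from what a spot reports.

Let A be cellular separase activity and G(A) be growth. Too little activity delays chromosome separation and too much brings it on early, so G peaks at an intermediate A. For a small change,

ΔG ≈ s × ΔA,

where s is the local slope. Plates supply only ΔG, so the direction of ΔA depends on the sign of s.

Equating depletion with complete loss of securin's activating role assumes that s is positive. Yet leftover securin can put cells beyond the peak, where s is negative.

A centromeric ESP1 plasmid supplies a known positive ΔA. Therefore define

C = G(extra ESP1) − G(empty vector),

which gives

sign(ΔA) = sign(ΔG) × sign(C).

Here ΔG is negative. If C is also negative, deleting the gene raised activity, suggesting that the protein opposes separase. A positive C rejects the excess-activity interpretation, and a C near zero determines nothing.

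The derivation assumes that the protein affects growth through separase. Support for this assay comes from ESP1 phosphosite alleles, so check this extension by looking for earlier spindle elongation.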